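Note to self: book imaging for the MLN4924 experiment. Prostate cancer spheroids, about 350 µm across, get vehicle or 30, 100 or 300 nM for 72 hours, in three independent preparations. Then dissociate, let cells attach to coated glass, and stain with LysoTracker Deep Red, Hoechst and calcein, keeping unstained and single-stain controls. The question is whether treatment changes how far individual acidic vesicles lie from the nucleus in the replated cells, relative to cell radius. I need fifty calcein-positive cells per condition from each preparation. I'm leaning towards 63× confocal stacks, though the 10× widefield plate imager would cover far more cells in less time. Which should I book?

Acidic vesicles are mostly a micron or less across, and they often crowd together beside the nucleus. A typical 10× objective resolves roughly a micron or worse in the far red, with coarse pixels and little separation in depth. Neighbouring vesicles would merge into a glow, and imaging more cells would not recover their individual positions.

I also have to consider what else MLN4924 changes. It can cause DNA re-replication and enlarge cells, so treated cells may be broader or flatter than vehicle cells. At 10×, vesicles could be easier to distinguish in those cells, while vesicles above the nucleus in rounder cells would appear to lie at zero distance. A shape change could then masquerade as redistribution. Confocal stacks supply the missing height, Hoechst outlines the nucleus, and calcein gives the boundary needed for the planned radius normalization.

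The higher doses may kill more cells, but selecting attached, calcein-positive cells largely keeps dead ones out of the comparison. Treatment could also alter LysoTracker brightness, which matters much less when locating resolved puncta than when measuring a blurred intensity profile. The dyes are well separated spectrally, and the unstained and single-stain controls cover autofluorescence and bleed-through. Dissociation will disturb whatever arrangement existed inside the spheroid, but the question is explicitly about replated cells, and vehicle cells get the same handling.

That leaves throughput. Four conditions, fifty cells and three preparations come to 600 cells, or 200 per preparation. With several cells per field and short stacks, that is plausibly a few hours each time. The three preparations are the independent replicates, so thousands of additional cells would do little to reduce the uncertainty between them. Fifty well-resolved cells, each contributing many vesicles, should describe a condition reasonably well.

The plate imager's speed buys little that this question needs, and it gives up the measurement itself. Book the 63× confocal for all three preparations and run the experiment as planned.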